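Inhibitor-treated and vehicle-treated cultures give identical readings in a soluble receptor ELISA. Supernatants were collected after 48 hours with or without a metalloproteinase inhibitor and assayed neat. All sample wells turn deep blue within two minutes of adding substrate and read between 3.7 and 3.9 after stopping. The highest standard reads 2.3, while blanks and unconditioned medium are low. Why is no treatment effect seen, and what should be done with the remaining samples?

The assay is saturated. Every sample reads well above the top standard and near the reader's ceiling, so even a large treatment effect would be hidden. The low blanks and medium controls point to abundant receptor rather than background.

- Test one vehicle and one treated supernatant at 1:10, 1:100 and 1:1,000 in assay diluent, going further if necessary.
- Rerun all samples in duplicate at two dilutions within the standard curve. Corrected concentrations should agree within about 20%.
- Aliquot the remainder and store it at −80°C to limit freeze-thaw cycles.

Diluting the stopped wells or extrapolating the curve will not rescue this plate. If the groups still match once in range, try a two to four hour collection with fresh inhibitor, since inhibition can fade over 48 hours.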